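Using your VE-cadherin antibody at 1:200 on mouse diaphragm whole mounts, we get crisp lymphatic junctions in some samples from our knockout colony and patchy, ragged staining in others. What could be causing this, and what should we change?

Since 1:200 gives crisp junctions in some samples, keep that dilution for now. The ragged pattern may be real, so first score your images blind and match them to genotype, age and staining batch. Also look at blood capillaries in the same field and at the same depth. If they are crisp beside ragged lymphatics, the staining has worked.

If the pattern follows genotype, you may have a junctional phenotype, either direct or secondary to poor drainage. Process knockouts and control littermates together, and look for dilated vessels, abnormal valves or chylous fluid. With a conditional allele, check deletion too, as it can vary between animals.

If it follows position or age, you are probably comparing different junction types. Initial lymphatics normally have discontinuous buttons, whereas collectors have continuous zippers, and buttons continue to mature after birth. Co-stain for LYVE1, which is strongest on initial lymphatics, and compare the same region and side of the diaphragm in age-matched mice.

If blood vessels look poor too, suspect fixation, because VE-cadherin staining often suffers with overfixation or delayed dissection. Pin the tissue flat immediately and fix in fresh 1 to 2% paraformaldehyde for about an hour, timing every sample identically. Handle it by the rim, since forceps and drying damage the superficial lymphatics.

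Signal that fades with depth or under folds points to penetration. Block in 5% serum from the secondary host with 0.3% Triton X-100, incubate with primary for 24 to 48 hours at 4°C with rocking, and wash for several hours.

For the next run, halve diaphragms from knockouts and controls, giving one half your current fixation and the other the lighter one. If controls remain patchy, try 1:100 with a fresh aliquot and send us the lot number, protocol and images. If only knockout lymphatics stay ragged, confirm with claudin-5 and start quantifying.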